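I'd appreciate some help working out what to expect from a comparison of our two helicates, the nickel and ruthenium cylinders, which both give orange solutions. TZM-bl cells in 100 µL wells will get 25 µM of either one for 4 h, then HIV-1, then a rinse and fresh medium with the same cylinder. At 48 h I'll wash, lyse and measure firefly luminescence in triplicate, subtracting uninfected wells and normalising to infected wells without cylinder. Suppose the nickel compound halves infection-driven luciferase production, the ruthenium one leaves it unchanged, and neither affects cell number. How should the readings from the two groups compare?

Let's start with the colour, since an orange complex could absorb some firefly emission and mimic inhibition. Each well holds 25 µM in 100 µL, or 2.5 nmol. With a rough extinction coefficient of 20,000 per molar per centimetre and a 0.3 cm path, we get an absorbance of 0.15 at the visible peak, and less near 560 nm, where luciferase emits.

But we wash before lysis. Even if a generous tenth stays with the cells and enters a similar volume of lysate, absorbance is at most about 0.015, costing a few percent of the light. Halving the signal would need 0.3 or more, at least twenty times that.

Could retained cylinder inhibit luciferase directly? We would have low micromolar concentrations at most, with much of this cationic material probably bound to nucleic acids. That would require potent inhibition, which we have no particular reason to expect.

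So we expect the nickel wells to read about 50% of the untreated infected control and the ruthenium wells about 100%, after subtracting uninfected background. Nickel should give roughly half the ruthenium signal, and that difference should reflect luciferase production, with colour contributing very little.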